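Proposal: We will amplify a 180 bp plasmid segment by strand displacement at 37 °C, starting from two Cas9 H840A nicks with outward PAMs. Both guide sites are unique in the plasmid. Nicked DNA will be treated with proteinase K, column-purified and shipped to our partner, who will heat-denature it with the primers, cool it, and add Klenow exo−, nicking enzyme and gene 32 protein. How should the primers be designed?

Review: Off-target nicking is the obvious concern, but unique sites in a small plasmid make it unlikely. I paused longer over the need to copy through a protein's binding site. A protein that stays put can stop a polymerase, leaving a copy without the sequence that the next primer needs. In the one-tube assay, Cas9 apparently does this, so each primer's 3′ overhang beyond the exposed flap needs its own Tm above 50 °C.

That requires Cas9 to be present during copying, however, and yours will have been digested and washed away. First-round strands can run through the opposite protospacer, and the other primer can pair along its whole target-binding length. Design in the ordinary way: a 5′ tail carrying the nicking site, the flap complement and a few more bases, with one Tm calculated for the entire match.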